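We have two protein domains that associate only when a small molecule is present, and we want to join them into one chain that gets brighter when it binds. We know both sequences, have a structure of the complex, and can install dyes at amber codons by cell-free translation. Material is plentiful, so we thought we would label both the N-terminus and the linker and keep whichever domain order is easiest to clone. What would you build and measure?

Begin with one dye, and let the tryptophans decide the order. Count them in each domain, check their accessibility in your structure, and put the richer domain first, because they quench only on close contact.

Build a short N-terminal tag with one amber codon, about eight flexible residues, the richer domain, about fifteen flexible residues, the other domain and a C-terminal purification tag. Try ATTO520 first.

Omit the linker dye even with material to spare. It can weaken the response, perhaps because the dyes quench each other whether or not ligand is bound.

At equal sensor concentrations, measure fluorescence with solvent alone (F0), saturating ligand (Fsat), and 7 M guanidine hydrochloride with 100 mM DTT (Fden). Your response is Fsat/F0, whereas Fden/F0 is only a ceiling. If that ceiling is near one, change the dye or its position. If it is high but (Fsat − F0)/(Fden − F0) is small, work on release instead of adding quenchers. Finally, titrate to confirm saturation.

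This advice comes from one domain pair, so test both orders if you can.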